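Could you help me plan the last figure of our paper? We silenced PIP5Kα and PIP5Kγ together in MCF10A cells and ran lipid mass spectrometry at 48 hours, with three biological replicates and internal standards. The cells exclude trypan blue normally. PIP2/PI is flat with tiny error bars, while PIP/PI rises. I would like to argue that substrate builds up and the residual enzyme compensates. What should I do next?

Verify that PI is stable before arguing for compensation. This knockdown can lower PI in viable cells, masking PIP2 loss and inflating PIP/PI however small your error bars. Whether your line does so needs testing. Compare PI over its internal standard, per cell, between matched cultures. If the confidence interval allows a consequential drop, recalculate each lipid against its standard and cell number or protein. Three replicates may then resolve very little. If so, label the change undetermined and build the figure around a 30-minute pan-PIP5K inhibitor dose series, rechecking PI.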